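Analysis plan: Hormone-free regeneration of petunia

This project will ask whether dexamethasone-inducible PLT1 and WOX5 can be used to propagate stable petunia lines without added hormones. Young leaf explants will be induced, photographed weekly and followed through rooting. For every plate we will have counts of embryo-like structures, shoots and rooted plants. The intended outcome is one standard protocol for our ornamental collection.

The primary outcome will be rooted plants per starting explant. Globular counts will not guide the choice, because in stable tomato they favor a treatment that fails. There, dexamethasone medium produces many structures that arrest, while local application in alginate beads produces fewer embryos that can finish development. That advantage is known for one construct in Moneyberg+, so it needs checking in petunia.

Matched explants will be allocated to four arms, each with several plates:

- The first will remain on 10 µM dexamethasone medium.
- The second will leave that medium after seven days.
- The third will lie on inducer-free medium, with alginate beads loaded at 10 µM on the adaxial surface.
- The control will receive solvent-only beads.

We will divide rooted plants by explants for each plate and compare arms using plates as replicates. This identifies a working method without explaining why it works.

If no arm exceeds the control, we will check transgene induction. We will retain continuous exposure if it clearly exceeds the control and neither alternative clearly surpasses it. Failing that, we will adopt whichever of beads and pulse yields more plants.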